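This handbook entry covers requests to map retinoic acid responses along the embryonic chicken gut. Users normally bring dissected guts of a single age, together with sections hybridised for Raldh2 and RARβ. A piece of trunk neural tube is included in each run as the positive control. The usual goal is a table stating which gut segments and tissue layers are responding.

1. Add a Crabp2 probe, because one target can miss activity. In the late chick tailbud, Crabp2 (DR1/DR2 response elements) reveals signalling that RARβ (DR5) underreports. Treat both as unvalidated in gut.
2. Stain siblings for Cyp26a. A region with Raldh2, little of this degrading enzyme and faint RARβ deserves particular attention.
3. Culture matched pieces of each segment with vehicle or RAR and RXR antagonists. This step matters most, because the neural tube control cannot establish sensitivity in gut. Start from the tailbud conditions of 5 µM for 24 hours, and check tissue health.
4. Treat further pieces with 1-10 µM disulfiram to inhibit synthesis, or 100 nM all-trans retinoic acid to test induction. Induction alone cannot show that normal expression needs retinoic acid.
5. Develop treated and control pieces together, so that colour differences are interpretable.
6. For each layer, accept only targets whose staining falls under inhibition. Enter "undetermined" where none passes, since both may have blind spots. Report locations only, because staining does not measure concentration.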